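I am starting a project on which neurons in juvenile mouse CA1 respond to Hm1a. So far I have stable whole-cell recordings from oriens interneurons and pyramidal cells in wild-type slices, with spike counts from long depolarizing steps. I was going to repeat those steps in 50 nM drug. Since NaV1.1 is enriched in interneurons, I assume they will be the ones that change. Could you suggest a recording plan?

Make synaptically evoked spike probability your main outcome. Counts from long steps may not move even in responsive cells, probably because somatic current skips the dendritic amplification of synaptic input. When an input fires the cell only half the time, a few extra millivolts turn failures into spikes.

Keep cells near −60 mV with no more than 50 pA and use no synaptic blockers. Tune Schaffer collateral stimulation until a run of ten shocks at 1 Hz yields four to six spikes. Then wash in Hm1a and repeat the run without touching the intensity. Interneuron probability may climb by roughly 0.3. Only afterward should you find the intensity that restores 50% firing and divide it by the original. A ratio under one means greater excitability.

Expect wild-type pyramidal cells to fire more reliably too, even with inhibition working. They may need only about half their original stimulus, so they cannot be your negative control. Use time-matched vehicle for that, and watch the fiber volley and field EPSP slope for altered input. Draw conclusions about groups, as ten trials cannot classify one neuron.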